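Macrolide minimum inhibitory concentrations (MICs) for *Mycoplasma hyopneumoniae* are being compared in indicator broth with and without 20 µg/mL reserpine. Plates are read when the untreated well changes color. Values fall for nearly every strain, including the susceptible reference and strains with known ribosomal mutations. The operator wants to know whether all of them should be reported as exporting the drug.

Suspect growth inhibition by reserpine. Although other mycoplasmas are tested at 20 µg/mL, this species grows poorly at that level, so reduced acid output can depress apparent MICs. Repeat at 5 µg/mL, where true shifts can still reach several hundredfold. Simply halving the dose may be insufficient. Because tolerance is poorly documented across strains, give each one reserpine-only and solvent-only controls. Require simultaneous color change and matching daily viable counts for 96 hours, and reduce the dose further if either fails. Report probable efflux only where a reduction of at least fourfold reproducibly persists.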